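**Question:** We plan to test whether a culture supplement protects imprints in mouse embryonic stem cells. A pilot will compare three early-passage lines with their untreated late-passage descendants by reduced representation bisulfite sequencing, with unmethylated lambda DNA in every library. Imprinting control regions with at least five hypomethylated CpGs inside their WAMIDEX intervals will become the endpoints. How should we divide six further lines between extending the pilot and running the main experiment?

**Best answer:** Most people would ask about incomplete conversion, but your lambda DNA already monitors that.

I'd look at how candidates qualify, since yours must fall within preset limits before they're considered. A rigid qualification repeatedly removes the same kind of real case, however many replicates you add. People who track beads on rotary motors lose many true rotors by accepting only clearly circular tracks, and filming more beads doesn't cure the bias.

For you, the rejects would be responsive CpGs just outside an interval. A badly eroded locus could miss your endpoint list, and you'd never ask whether the supplement protects it.

Catalogue boundaries sometimes split or cut short the real differentially methylated region, so strict overlap can miss nearly everything at a deeply sequenced locus. Settle them before allocating lines. Plot all the pilot's covered CpGs, significant or not, through gaps and 1–2 kb flanks. Merge or extend where adjoining runs go from about 50% methylation to severe loss across replicates, then choose your endpoints. Expect most intervals to stay as they are.

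If the pilot lines agree, save all six others for the main experiment, each with and without supplement. Drawing boundaries and measuring loss in the same samples can inflate the effect, so freeze the coordinates first and use the new untreated cultures, early and late, to check each revision.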